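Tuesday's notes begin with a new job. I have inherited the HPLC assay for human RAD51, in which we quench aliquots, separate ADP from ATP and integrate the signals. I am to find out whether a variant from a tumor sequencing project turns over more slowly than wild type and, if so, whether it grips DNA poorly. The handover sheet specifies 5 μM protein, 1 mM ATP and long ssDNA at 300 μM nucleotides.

That works out to 60 nucleotides per subunit. I cannot treat this as full activation, because surplus ssDNA pulls wild type down from its best rate and could erase an almost twofold gap. Precise integration would not recover that difference.

I will center the comparison on 3 × 5 = 15 μM nucleotides and bracket it from zero to 150 μM for both proteins, sampling closely around 15 to locate our own optimum. If the variant crests later, I will suspect binding or assembly. If it crests lower in the same place, poor grip becomes unlikely.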